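Why would a shortened protein tail bind 14-3-3 in a tube, yet seem unable to in cells? Today's reading explains that binding needs a phosphate, which the synthetic tail comes with. In cells, the missing residue also makes that phosphate harder to acquire, so the loss of affinity looks much worse than it is.

What I take from this is that one part can support two processes, and removing it tests both at once.

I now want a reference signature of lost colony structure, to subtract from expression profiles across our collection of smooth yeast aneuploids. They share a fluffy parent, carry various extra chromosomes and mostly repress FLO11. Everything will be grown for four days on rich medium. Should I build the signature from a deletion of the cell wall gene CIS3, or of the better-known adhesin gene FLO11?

Either deletion would be my shortened tail, with structure in place of affinity, so I must ask which brings more unwanted effects along. The analogy can't tell me that. As it happens, flo11Δ alters many genes, including regulators upstream of FLO11, probably through feedback, and resembles aneuploids that repress it. Subtracting its profile would erase potentially causal changes as mere by-products of shape.

I will choose cis3Δ, which can lose structure while changing very little expression. That is known from only one background, so I will first confirm that two independent isolates are smooth and retain most parental FLO11 transcript. Their shared changes will form the signature, however short the list. Anything that the aneuploids share only with flo11Δ will remain in the data as a possible response to low Flo11.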